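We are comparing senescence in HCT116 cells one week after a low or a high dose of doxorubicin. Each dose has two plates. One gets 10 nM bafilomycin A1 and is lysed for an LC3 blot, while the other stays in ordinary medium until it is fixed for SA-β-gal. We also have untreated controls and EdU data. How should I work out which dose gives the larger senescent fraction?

The usual approach is to count blue cells, and its weakness is that cells exposed to bafilomycin can fail to stain a week later despite otherwise looking senescent. In your design, however, the inhibitor goes only into the plates that become lysate. The cells you stain never encounter it, so the ordinary count is appropriate.

Develop all the staining plates at pH 6 for the same time, avoiding confluent cultures. Score a few hundred cells per replicate with the labels hidden, compare the percentages between doses, and confirm arrest with your EdU data.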